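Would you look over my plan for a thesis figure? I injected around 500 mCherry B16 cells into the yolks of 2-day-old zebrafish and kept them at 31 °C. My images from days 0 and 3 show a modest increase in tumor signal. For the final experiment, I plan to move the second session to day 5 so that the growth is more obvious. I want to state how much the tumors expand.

Waiting longer may erase the increase. In this model, expect burden to approach double its starting value around day 3 and then drop steeply within a day, at a larval age of 5 to 6 days. Not every lab sees the same course, and yolk grafts can also hold level or wane while the same cells expand at another site. Check with a pilot before moving your endpoint.

1. Run yolk and perivitelline groups side by side at 31 °C, imaging on every day from 0 through 5.
2. Multiply tumor area by mean fluorescence and total the primary and distant deposits to get B. Confirm proportionality using known cell numbers.
3. Plot B as a percentage of day 0, showing fish age on the axis too.
4. If B crests, commit to that day and state expansion as B(peak)/B(0), with B(5)/B(peak) for persistence. Failing that, state B(5)/B(0).
5. If B drops, add vehicle and tolerated dexamethasone groups. The steroid can prevent the B16 drop, which suggests an immune cause, but its broad effects leave the mechanism open.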